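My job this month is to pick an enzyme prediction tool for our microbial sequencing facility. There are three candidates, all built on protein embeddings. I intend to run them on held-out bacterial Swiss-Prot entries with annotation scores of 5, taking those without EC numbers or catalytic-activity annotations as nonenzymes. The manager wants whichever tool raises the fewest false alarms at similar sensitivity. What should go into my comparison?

I can't assume every alarm is false. Only about 60% of such well-annotated microbial negatives have a supported noncatalytic role, and some now carry annotations indicating catalysis.

Before opening any predictions, I'll use current names, families, EC numbers, reactions, Gene Ontology terms and cautions to grade them as enzyme, likely enzyme, nonenzyme or uncertain. For each tool, I'll compare mean probabilities across grades, then the fraction flagged with and without both enzyme grades. A material drop shows dependence on doubtful labels, though it supplies no corrected rate. The manager gets that breakdown before we choose.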